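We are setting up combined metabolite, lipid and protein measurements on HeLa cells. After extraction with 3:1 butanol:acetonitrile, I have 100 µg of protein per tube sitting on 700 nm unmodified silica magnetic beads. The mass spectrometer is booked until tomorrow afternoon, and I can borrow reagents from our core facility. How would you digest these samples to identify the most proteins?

The usual first choice would be regular trypsin at room temperature overnight, since you have the time. I would borrow heat-stable rapid trypsin, which should lengthen your protein list by a quarter or so.

Suspend each sample in 100 µL of rapid digestion buffer supplemented with 5 mM TCEP and 20 mM chloroacetamide. Add the enzyme at 1:10 and incubate at 60 °C and 1,000 rpm for 40 minutes, or use 1:25 for 60 minutes if supplies are short. Pull the beads aside, add 50 µL of 2.5% trifluoroacetic acid to the recovered liquid, and desalt.

This recommendation has not been widely validated, so run around four matched tubes by each route. Compare protein and peptide totals, coverage and replicate agreement. Don't switch back just because the overnight tubes show fewer missed cleavages. That figure reflects only the peptides you recovered, and it can flatter the digest that finds the least. If you normally incubate at 37 °C, include that condition too, as its performance here is unknown.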